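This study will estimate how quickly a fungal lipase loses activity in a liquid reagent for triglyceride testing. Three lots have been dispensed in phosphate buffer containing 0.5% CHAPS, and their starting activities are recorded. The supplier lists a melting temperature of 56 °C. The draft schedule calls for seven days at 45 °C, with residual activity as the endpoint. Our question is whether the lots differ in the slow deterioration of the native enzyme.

The reagent contains detergent, whereas the supplier's melting temperature (Tm) comes with no stated buffer. The apparent 11 °C margin could therefore be absent. Scaffolded wild-type SARS-CoV-2 receptor-binding domain trimers, for instance, melt around 49 °C without detergent but around 37 °C in 0.75% CHAPS, and need holding near 25 °C. CHAPS is only the probable cause, and findings for other proteins run both ways, so we will measure the lipase directly.

Before ageing begins, we will acquire tryptophan emission spectra across 20–95 °C in complete and CHAPS-free reagent. Tm will be defined as the maximum slope of the first transition in barycentric mean wavelength. The draft temperature will be replaced by one 10–12 °C below the complete reagent's Tm, lowered further if unfolding has already begun there.

Activity on days 0, 1, 3 and 7 will be expressed relative to −70 °C references. Early losses will trigger a temperature review before lots are compared. Neither clear solutions nor activity recovered after cooling will count as proof of continuous folding.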